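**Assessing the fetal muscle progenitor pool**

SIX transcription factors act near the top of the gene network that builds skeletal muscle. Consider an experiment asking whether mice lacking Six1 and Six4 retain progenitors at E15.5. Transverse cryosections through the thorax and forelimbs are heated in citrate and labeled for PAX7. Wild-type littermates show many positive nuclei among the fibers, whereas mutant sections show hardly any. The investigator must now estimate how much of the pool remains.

Choose the staining conditions on mutant muscle before counting either genotype. Removing upstream regulators may leave each progenitor with less PAX7, so a protocol that is ample for littermates can make a reduced population appear extinct.

Locate residual back muscle by myosin staining. The limbs cannot serve as test material, because combined Six1 and Six4 loss eliminates their muscle. Before blocking, immerse rehydrated sections in acetone at −20°C for 10 minutes and air-dry them for 10 minutes. This can expose weak PAX7 that citrate and Triton miss. The evidence is narrow and qualitative, and whether citrate should be retained is unsettled. Adjacent sections should therefore receive acetone, citrate or both, alongside no-primary controls. Adopt the treatment giving the clearest specific nuclear signal in the mutant for all specimens.

Express counts per myosin-positive area, and treat intensity as a separate measurement. Use MYOD, myogenin or a lineage reporter to look for cells that have differentiated or lost PAX7. A zero becomes interpretable only once the same protocol has found mutant progenitors at another site or stage.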